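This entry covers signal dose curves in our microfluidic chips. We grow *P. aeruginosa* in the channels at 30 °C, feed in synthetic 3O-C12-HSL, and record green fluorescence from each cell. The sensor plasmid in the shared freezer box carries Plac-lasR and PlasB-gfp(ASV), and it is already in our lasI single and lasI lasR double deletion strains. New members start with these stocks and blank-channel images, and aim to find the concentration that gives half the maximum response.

Findings vary among labs, and the receptor and timing evidence is narrow, so verify each point on our chips.

1. **Default to ΔlasI with chromosomal lasR.** The plasmid's Plac-lasR may provide no detectable activity, even without LacI.
2. **Give both strains solvent or 1 µM signal for about six hours.** If only the single mutant responds, the chromosome supplies the receptor. Any lasR deletion then needs a validated promoter driving lasR, followed by a retest.
3. **Measure decay in nutrient-free, signal-free buffer.** Fit induced cells to F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, can be around six hours, so a brief rinse will not reset them.
4. **Image uninduced exponential cells for six hours or more.** Low doses respond later, so check both ends of the range before fixing an endpoint.
5. **Pilot solvent and log-spaced doses from about 1 nM to at least 10 µM.** Saturation at 1 µM is not assured. Confirm a plateau, then crowd doses around the midpoint.
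6. **Record intensity, fraction ON and growth.** The fraction saturates first, and growth dilutes GFP.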